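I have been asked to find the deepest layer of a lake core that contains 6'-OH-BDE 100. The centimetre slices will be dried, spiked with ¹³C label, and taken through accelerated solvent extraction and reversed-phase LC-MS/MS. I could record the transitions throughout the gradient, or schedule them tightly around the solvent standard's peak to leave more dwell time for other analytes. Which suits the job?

Tight scheduling presumes that whatever enters a hot, pressurized step comes out as the same molecule. But conditions chosen for one task can drive other reactions, so the expected species dwindles while its relatives accumulate. I remember that stripping ethyl groups from a phosphonate releases ethyl bromide, which can then alkylate an amine on the very product being made.

My troublesome step would be extraction. It enhances the conversion of this congener, native and labeled alike, to an unidentified OH-pentaBDE that runs slightly earlier in the same transitions. A tight window could discard that signal for good. In the faintest layers the remaining parent might be undetectable, which no internal standard can repair, and I would place the first appearance too high in the core.

So I will record throughout. An extracted matrix spike beside a solvent standard will give me the product's offset. Because matrix moves retention, I will pick out both peaks afresh in each slice's labeled channel, accepting native peaks only with coelution and the confirmation transition. Then I will add parent and product within each channel before dividing native by label, treating calibrants identically and flagging layers where only product appears.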